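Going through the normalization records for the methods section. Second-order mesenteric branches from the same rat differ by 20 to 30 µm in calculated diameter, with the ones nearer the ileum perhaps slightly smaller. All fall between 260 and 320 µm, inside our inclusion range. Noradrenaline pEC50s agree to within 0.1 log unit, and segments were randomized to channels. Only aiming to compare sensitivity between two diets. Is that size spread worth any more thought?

No, that spread is fine. A difference of 20 to 30 µm is about 10% of the diameter, which is ordinary variation among second-order branches, and slightly smaller vessels toward the ileum wouldn't be surprising. Everything is inside the inclusion range, each segment was normalized to its own dimensions, and the channels were randomized.

More to the point, you're comparing sensitivity, and the pEC50s already agree to within 0.1 log unit across those sizes. Diameter matters more for absolute tension than for a pEC50 fitted to each segment's own maximum, so there's no reason to narrow the range, exclude segments or add a size correction.

For the methods, state the branch order, the normalization procedure and target, the inclusion range and the random allocation to channels. A sentence like this covers most of it: "Second-order mesenteric arteries with normalized internal diameters of 260 to 320 µm were randomly allocated to myograph channels." Specify whether that diameter is the value at 100 mmHg equivalent or at the working stretch, and give the mean and SD for each diet as routine description.

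For the comparison itself, average the segment pEC50s within each rat and use rats as n. The normalization records need nothing further, so you can get on with writing.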